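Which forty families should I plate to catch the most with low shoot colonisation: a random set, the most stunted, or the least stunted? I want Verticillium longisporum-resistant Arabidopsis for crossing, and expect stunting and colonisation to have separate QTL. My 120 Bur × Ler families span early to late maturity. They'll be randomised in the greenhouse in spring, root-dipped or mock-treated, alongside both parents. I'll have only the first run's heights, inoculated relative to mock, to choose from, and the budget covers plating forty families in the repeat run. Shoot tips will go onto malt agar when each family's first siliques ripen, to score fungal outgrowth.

The fungus enters through the roots, reaches the xylem and must then travel up the flowering stem to appear on your plates. Height records something different, namely how much the plant's response to infection interferes with growth before elongation ends. A plant can be badly stunted while keeping the fungus low in its vessels, or reach nearly full height with fungus in its tips. Choosing the least stunted could therefore select tolerance or escape rather than restricted colonisation.

Separate QTL might seem to make a random set as good as any, but both traits can still depend on maturity, which varies widely among your families. Spread of this fungus into the shoot tends to accompany flowering and senescence. An early family can finish much of its elongation before infection slows it, then offer the fungus an easy route upwards as it matures. A late family spends longer infected as a rosette, so its stem develops entirely under the effects of disease, while its prolonged vegetative state can keep the fungus confined below. That would associate greater stunting with cleaner tips even if the loci specific to each trait were unrelated.

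Sampling at first silique ripening removes the simple artefact of plating late families at a younger stage, though it does not remove inherited differences linked to development. It also gives the fungus more days to climb in late families, which could weaken or reverse the association I expect. Heavy colonisation may itself stunt some families, although your expectation of separate QTL argues against that dominating. Expressing height relative to mock largely removes inherent stature differences, including the compact Ler habit, and randomisation guards against greenhouse position. Neither removes the influence of maturity on the response to infection.

I would plate the forty most stunted families, as a reasoned bet on modest enrichment for low colonisation. Record flowering dates in the repeat run, so that among families with clean tips you can favour the earlier ones for crossing, since their resistance is less likely to depend on lateness alone.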